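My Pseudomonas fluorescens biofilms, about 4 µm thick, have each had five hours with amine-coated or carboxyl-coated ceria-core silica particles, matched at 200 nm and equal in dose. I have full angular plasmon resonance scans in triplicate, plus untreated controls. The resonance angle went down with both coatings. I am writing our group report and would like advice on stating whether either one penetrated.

Check how deep the dips are before concluding anything. Biofilm loosening can lower the angle for roughly eight hours whether or not particles enter, whereas scattering by particles near the gold lifts the dip's floor sooner.

Fit the minimum reflectivity of each scan without normalising it. Subtract its value at injection, then subtract the untreated control's change. A lasting increase beyond the spread of your replicates points to penetration, even while the angle drops. This readout has had little validation and also responds to restructuring, so confirm it with confocal stacks.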